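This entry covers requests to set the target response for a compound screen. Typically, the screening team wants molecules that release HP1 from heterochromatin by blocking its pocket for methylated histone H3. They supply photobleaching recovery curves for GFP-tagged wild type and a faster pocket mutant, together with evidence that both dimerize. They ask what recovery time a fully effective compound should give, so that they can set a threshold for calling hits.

1. Check the mutant's other partners before using it as the benchmark. Purify both tagged proteins, blot for endogenous partners such as SUV39H1 and KAP1, and compare partner per recovered HP1 across replicates. Digest chromatin to limit indirect bridging. A normal dimer can still lose a slow partner, gaining speed that a pocket blocker might never match. The screen would then reject good compounds.

2. Measure methylated-histone binding with this exact construct against wild type. Residual binding would understate the achievable response, whatever the mutant's reputation.

3. Replace any mutant that fails either check, and add an independent one if affordable. If only one binding-dead mutant is fast, suspect a second defect in it.

4. Calculate (spot − background)/(reference − background), scale to the prebleach mean, and read each cell's half-recovery time. This removes differences in brightness and imaging fade.

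5. Set a provisional threshold between wild type and the validated mutant. If they recover alike, recommend another readout, because the pocket probably contributes little to bulk mobility.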